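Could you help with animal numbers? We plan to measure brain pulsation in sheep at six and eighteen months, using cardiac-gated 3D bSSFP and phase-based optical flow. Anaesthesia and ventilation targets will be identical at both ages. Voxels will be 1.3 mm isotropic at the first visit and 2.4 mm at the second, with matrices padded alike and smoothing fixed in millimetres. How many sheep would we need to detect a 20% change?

Anaesthesia usually dominates these discussions, but you are holding it constant across visits.

Before counting animals, notice that your sampling grid changes along with the variable you care about, and that your measurement is deduced from image intensity. Bigger voxels blend more neighbouring materials, and an algorithm may interpret the varying brightness of that blend as displacement. Any error of a given fraction of a voxel also becomes larger in millimetres.

Your older sheep could therefore appear to pulsate more, creating a developmental rise or concealing a fall. Adding animals would only make you more confident of the wrong number.

In human brain cine, estimates hold steady from 1.2 to 1.8 mm but can climb at coarser resolution, despite equal matrices and physical smoothing. Partial volume is probably involved, though that is untested. For sheep this is a suspicion, and a smaller brain may have a different limit.

Acquire both visits at 1.3 mm, enlarging the matrix if you need more coverage, and pad to a common size. Base the power calculation on a pilot at that resolution, allowing for variation between animals in how much they change. If you hope to keep 2.4 mm, scan pilot animals twice at each resolution in one session. Pool the resolutions only if their difference lies within scan-rescan variability and well below your 20% target.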